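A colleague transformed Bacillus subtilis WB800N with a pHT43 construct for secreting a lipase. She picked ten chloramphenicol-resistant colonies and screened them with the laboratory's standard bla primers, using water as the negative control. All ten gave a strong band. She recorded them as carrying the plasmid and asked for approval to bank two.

Approval should wait, because untransformed WB800N should give that band too. Its chromosome contains a pBR322-derived plasmid with bla, the ColE1 origin, part of tetA and a neo-disrupted cat. Her vector can recombine there, giving resistance without free plasmid. She should miniprep lysozyme-treated candidates and the parent, then run uncut and digested DNA beside the original construct. She should bank only clones showing free plasmid and every expected fragment, both absent from the parent. Better still, she could transform a host without vector remnants, such as KO7.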